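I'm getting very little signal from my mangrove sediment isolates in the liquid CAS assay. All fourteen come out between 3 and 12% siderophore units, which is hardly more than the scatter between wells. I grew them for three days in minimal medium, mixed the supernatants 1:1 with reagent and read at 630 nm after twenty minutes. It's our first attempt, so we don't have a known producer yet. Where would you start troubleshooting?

I'd suspect iron in the medium first, since even a few micromolar can shut down siderophore production. Before regrowing anything, though, check the reagent, which needs no known producer. Mix it 1:1 with 0 to 200 µM EDTA or desferrioxamine, prepared both in water and in your sterile medium. The top concentrations should clearly lose their blue colour. Failure in water means you should remake the reagent, watching the pH and HDTMA concentration. Failure only in medium, or a colour change or precipitate with medium alone, means interference, usually from phosphate, citrate or sea salts. In that case, try diluting both supernatant and reference fivefold in water. Lower the medium's phosphate only if dilution leaves too little signal, since that can also cut production.

If both series work, try these in order:

- Remove the iron. Omit it from the trace elements, use ultrapure water and plastic or acid-washed flasks, and treat any casamino acids with Chelex. Wash the inoculum and subculture once to deplete stored iron.
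- Check growth. If OD600 stays below about 0.2, there may be too few cells. Match the site's salinity, often 1 to 3% NaCl, add 0.2% casamino acids and shake well.
- Give the reaction longer. Some hydroxamates take hours, so reread at one, two and six hours, or add 4 mM 5-sulfosalicylic acid to the reagent to speed iron transfer.
- Vary the carbon source. Run separate glucose and succinate cultures, plus another substrate if you can, because a good producer can look negative on any one of them.
- Vary the harvest. Sample on days 1, 2, 3, 5 and 7, as slow growers may start late.

For the next run, grow four isolates with and without 20 µM ferric chloride. Signal that appears only without iron is good evidence of siderophores. Spin the samples well, since cloudiness masks the colour loss, and use the matching sterile medium as each reference. Pseudomonas putida KT2440 is a good positive control if a neighbouring lab has it.

If everything stays flat, grow all fourteen on low-iron agar, overlay with CAS agar and look for halos. Isolates negative on agar and on each carbon source in liquid, with working controls, probably produce little under these conditions.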